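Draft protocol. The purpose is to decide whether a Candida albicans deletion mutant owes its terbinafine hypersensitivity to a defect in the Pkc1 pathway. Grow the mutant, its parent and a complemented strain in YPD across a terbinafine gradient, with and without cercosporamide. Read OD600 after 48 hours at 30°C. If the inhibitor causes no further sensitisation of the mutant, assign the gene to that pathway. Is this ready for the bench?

Comments. A stray second mutation would normally be the first concern, but the complemented strain covers it.

The weak point is that the conclusion rests on nothing further happening when two chemicals are combined. An inhibitor adds nothing if its pathway is already broken, but it can also add nothing if it gets in the way of the other chemical.

Cercosporamide with terbinafine risks the second outcome. It can fail to sensitise even cells with intact Pkc1, and hypersensitive mutants reportedly become resistant in its presence. An inactivating interaction may be responsible, although that is not established. Your rule could therefore place an unrelated gene in the Pkc1 pathway. Good performance with fluconazole cannot vouch for the inhibitor here, since compatibility differs even among drugs that block ergosterol synthesis. Please revise as follows.

1. Replace cercosporamide with staurosporine for all terbinafine plates.
2. Titrate it alone on all three strains, in twofold steps from about 5 to 1,000 ng/mL. Take the highest dose at which each keeps about 90% of its growth.
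3. Extend the terbinafine gradient low enough that the mutant is inhibited by less than half, and divide blank-corrected readings by their matching terbinafine-free controls.
4. Require clear sensitisation of the parent before interpreting the mutant. Confirm any assignment genetically, because staurosporine acts on many kinases.
5. With this or any later partner drug, check whether the inhibitor restores the mutant's growth. If it does, draw no conclusion about Pkc1 and change inhibitors.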